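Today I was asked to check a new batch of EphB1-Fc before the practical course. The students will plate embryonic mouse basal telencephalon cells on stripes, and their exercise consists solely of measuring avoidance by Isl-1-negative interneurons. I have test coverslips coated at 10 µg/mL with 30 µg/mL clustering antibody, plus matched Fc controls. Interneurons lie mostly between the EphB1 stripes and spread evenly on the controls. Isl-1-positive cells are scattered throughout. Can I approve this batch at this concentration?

What does the coating have to accomplish? Dose would worry me if someone meant to conclude that the scattered Isl-1-positive cells ignore EphB1. Halting one population can take more protein than repelling another, so that claim would need a roughly fivefold stronger coating first.

The exercise, though, measures interneuron avoidance and nothing else. That is the response the standard concentration is suited to, and I can already see it. No result here depends on detecting a stop response, so a stronger coating would use up protein without affecting my decision.

I'll do the ordinary check. I'll count Isl-1-negative somata on and off the stripes, divide each count by the corresponding area, and calculate D_on/(D_on + D_off) for every coverslip. The Isl-1-positive cells stay out of that tally because they would dilute the avoidance. If the EphB1 coverslips fall consistently below 0.5 and the controls sit near it, I'll approve the batch and leave the course recipe at 10 µg/mL with 30 µg/mL antibody.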